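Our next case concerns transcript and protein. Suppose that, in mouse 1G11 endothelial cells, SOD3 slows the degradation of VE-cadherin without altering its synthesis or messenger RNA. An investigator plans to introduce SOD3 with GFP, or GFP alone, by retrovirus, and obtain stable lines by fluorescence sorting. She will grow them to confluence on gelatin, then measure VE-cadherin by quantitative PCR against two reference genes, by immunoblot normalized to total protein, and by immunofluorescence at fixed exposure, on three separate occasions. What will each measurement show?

Let's start with what each method senses. Quantitative PCR counts transcript, the blot detects the accumulated protein, and immunofluorescence reports accessible epitope and its location. At steady state, protein abundance equals synthesis divided by the degradation rate constant, so halving that constant would double the pool. If SOD3 did nothing, we would expect the lines to match on all three.

Could we simply have picked an odd clone? That would need a few unusual founders to dominate, whereas sorting normally pools many independent integrations, and the control undergoes the same selection. It is unlikely to cancel the effect. Peculiarities of 1G11 limit generalization, but our question is about these cells.

Could something else brighten the image? GFP could bleed through, but both lines carry it, and a red or far-red secondary separates it. Redistribution to junctions could also look like more protein, but a whole-cell blot distinguishes the two, and both lines are compared at confluence.

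So we expect unchanged messenger RNA, with a ratio near one, a stronger full-length VE-cadherin band relative to total protein, and brighter staining, chiefly at cell junctions, in the SOD3 line. That pattern indicates post-transcriptional regulation, though demonstrating slower degradation itself would take a chase experiment.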